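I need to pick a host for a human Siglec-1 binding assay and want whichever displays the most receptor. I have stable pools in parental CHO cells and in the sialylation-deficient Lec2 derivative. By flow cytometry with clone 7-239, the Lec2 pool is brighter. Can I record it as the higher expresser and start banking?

Staining with 7-239 reflects accessibility as well as amount, because a cell's own sialic acids can shield Siglec-1 even from this nanomolar antibody. Lec2 could look brighter with no extra receptor.

Rank the pools by background-subtracted medians with 7D2, which also blocks ligand binding but is little affected by shielding. Since CHO cells need their own validation, stain parental cells with each clone separately, with and without neuraminidase. If 7-239 rises while 7D2 hardly moves, your original stain undercounted the parental pool. If both rise substantially, compare abundance by surface biotinylation and immunoblotting.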